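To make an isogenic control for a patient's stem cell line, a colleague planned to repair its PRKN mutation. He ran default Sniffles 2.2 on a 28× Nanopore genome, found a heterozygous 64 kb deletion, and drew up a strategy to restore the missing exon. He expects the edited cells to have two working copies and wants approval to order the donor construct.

Hold the order, because the starting genotype is undetermined. Sniffles can report one deletion correctly while its coverage filter discards a larger one on the other allele, which would leave your repaired control mutant. Plot binned depth over PRKN and a few megabases either side, taking copy number as twice local depth over the diploid baseline. Rerun with `--long-del-coverage 1.5 --long-dup-coverage 1.1`, and verify additions against depth and junction reads. Judge large gains from depth, since tuning and realignment may never call them. Phase any second variant before designing the repair.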